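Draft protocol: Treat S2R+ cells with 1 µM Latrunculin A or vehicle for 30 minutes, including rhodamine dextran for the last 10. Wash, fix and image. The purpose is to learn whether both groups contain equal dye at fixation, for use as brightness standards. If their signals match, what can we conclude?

Comments: This compares stored amounts under a drug that affects traffic both ways. Such comparisons mislead when they are read as rates, because reduced loss can offset reduced gain. S2R+ cells shed about 40% of loaded dextran in 5 minutes, and Latrunculin A slows exit along with entry. A claim about entry would therefore need a 1-minute pulse and a separate efflux assay.

Your standards depend only on the dye present at fixation. Cancellation may well occur, but matching signals would still mean matching contents.

1. Keep the 10-minute pulse.
2. Image both groups with identical settings.
3. Report a match as equal net accumulation, with its confidence interval.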